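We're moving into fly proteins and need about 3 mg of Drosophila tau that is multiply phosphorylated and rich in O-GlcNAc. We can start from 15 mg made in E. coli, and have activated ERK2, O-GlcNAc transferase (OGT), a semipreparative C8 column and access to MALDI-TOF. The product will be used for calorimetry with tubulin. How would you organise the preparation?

Pre-existing modifications would be a worry with protein from insect cells, but your bacterial material should start essentially free of both.

Think instead about which step has to discriminate between nearly identical molecules, and what could make that harder. An incomplete reaction can be rescued by purification only while its product remains distinguishable. Introduce a lot of unrelated variety beforehand, and the distinguishing mark may be lost in the crowd.

OGT is likely to be your incomplete reaction, and ERK2 your source of variety. Human tau can be enriched for O-GlcNAc on C8 until it is phosphorylated, after which no enrichment is detectable, probably because mixed phosphoforms hide the sugar's effect. If fly tau follows suit, beginning with ERK2 would strand you at crude occupancy, and calorimetry could understate the sugar's influence.

I would therefore glycosylate, enrich and recycle before phosphorylating. With human tau this sacrifices only a roughly 1.4-fold gain in glycosylation, and ERK2 works about equally well afterwards. The fly sequence differs considerably, so first use a small portion to confirm that sugar content changes across the C8 peak and that glycosylated protein accepts as much phosphate as a sugar-free control.

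If both hold, incubate about 0.8 mM protein with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days. Collect narrow fractions and save those with the greatest mass gain. Dry the others, desalt into ammonium bicarbonate to remove acid, dry again and repeat. Finally, treat the combined, desalted enriched pools at 100 µM with ERK2 and Mg-ATP for five hours at 37°C, and keep the whole product.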